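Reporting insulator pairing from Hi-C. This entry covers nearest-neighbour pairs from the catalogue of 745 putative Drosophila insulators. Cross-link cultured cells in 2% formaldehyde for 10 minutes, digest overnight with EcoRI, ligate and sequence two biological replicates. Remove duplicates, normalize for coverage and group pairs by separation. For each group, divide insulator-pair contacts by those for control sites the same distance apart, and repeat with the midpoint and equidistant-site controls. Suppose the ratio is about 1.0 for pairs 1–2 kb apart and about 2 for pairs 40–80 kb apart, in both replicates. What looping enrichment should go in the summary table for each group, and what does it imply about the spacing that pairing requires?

Let's begin with what Hi-C counts, which is ligation between different restriction fragments. EcoRI recognises six bases and cuts roughly every 3–4 kb in fly DNA, so a site's position is effectively known only to the fragment that contains it.

That is the main risk for pairs 1–2 kb apart. With roughly random cutting, we expect about 55–75% of them to have no EcoRI site between them, and most of the rest to occupy adjacent fragments. Two insulators on one fragment cannot produce a junction that reports their pairing. For adjacent fragments, reads are dominated by ordinary chain proximity, religation and incomplete digestion, and are often filtered out. The control sites have the same problem, and a midpoint control will usually share a fragment with one of the insulators. We would therefore expect a ratio near 1.0 whether these insulators paired constantly or never. Both replicates share the same restriction map, so their agreement does not help.

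At 40–80 kb, the sites are roughly 10–25 fragments apart and are readily resolved. Could the twofold signal merely reflect easily recovered fragments or a generally compact domain? Coverage normalization addresses the first, while the midpoint and equidistant controls address the second. Provided the ratio holds against those controls, neither is a likely explanation. Without preferential contact, we would expect about 1 here.

We should enter about twofold contact enrichment for the 40–80 kb group, consistent with insulator pairing. For the 1–2 kb group, we should enter “not measurable, below EcoRI fragment resolution”, keeping the raw 1.0 only as a footnote. These data support pairing at 40–80 kb but establish no minimum spacing and do not show that close insulators fail to pair. Testing the short pairs requires finer fragmentation, preferably Micro-C, or a four-base cutter with several verified cuts between the sites.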